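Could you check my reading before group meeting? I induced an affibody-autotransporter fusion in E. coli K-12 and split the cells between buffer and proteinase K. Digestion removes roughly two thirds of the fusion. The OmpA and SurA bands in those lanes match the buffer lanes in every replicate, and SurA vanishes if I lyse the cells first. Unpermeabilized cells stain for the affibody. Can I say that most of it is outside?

Yes, you can. Fusion loss overstates display when a construct makes the envelope leaky and protease digests protein inside, which OmpA alone can miss. That would show up as loss of a soluble periplasmic protein. Your SurA is digestible, yet it survives fully in the very cells expressing the fusion, so leakage matters little here.

Take the exposed fraction as one minus the ratio of treated to mock fusion signal. Report that roughly two thirds is accessible, give the replicate spread, and show the staining as confirmation.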